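Read hastily, a normal PCR ratio between two papillomavirus regions says that the virus has not integrated into human DNA. It really says only that no break was detected in the short region tested. Integrations that break the virus elsewhere are missed.

Likewise, the gel signal removed by the enzyme RNase H is often equated with all R-loops, structures in which RNA pairs with DNA. Some survive, probably protected by a stable fold, and the shortfall varies with sequence. Each assay covers only certain variants.

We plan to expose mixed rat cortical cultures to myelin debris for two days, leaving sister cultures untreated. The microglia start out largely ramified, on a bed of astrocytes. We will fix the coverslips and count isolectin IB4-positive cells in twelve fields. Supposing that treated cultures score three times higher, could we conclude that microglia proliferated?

When a target has several forms and detection favours one, a shift between them imitates a change in amount. Ramified cells match the unseen breaks and surviving R-loops, except that they can become visible during the experiment. Control counts probably read low, and rounding alone could produce the tripling.

Proliferation would therefore be unproven. In these cultures IB4 picks out round, activated microglia and can lose ramified ones against the astrocytes. Count totals with anti-Iba1, starting at 1:800, or anti-CD11b at 1:50, and score round IB4-bright cells separately. Only a higher antibody-based total would show that there are more microglia.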